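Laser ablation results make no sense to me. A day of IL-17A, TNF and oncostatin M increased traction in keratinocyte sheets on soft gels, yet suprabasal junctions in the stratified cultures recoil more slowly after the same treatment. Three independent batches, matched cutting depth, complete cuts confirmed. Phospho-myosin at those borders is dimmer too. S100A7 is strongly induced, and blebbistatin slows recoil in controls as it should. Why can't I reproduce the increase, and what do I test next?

You may have no increase to reproduce. Psoriasis-like cytokines can raise myosin phosphorylation in monolayers, even on soft gels, yet lower it in stratified epidermis within a day. Slower recoil plus dimmer phospho-myosin suggests your junctions really relax, and your controls argue against technical failure. The reason is unproven, but monolayers pull on matrix adhesions, which inflammation enlarges, whereas suprabasal cells depend on junctions, which it weakens.

1. Compare basal and suprabasal phospho-myosin in existing samples, staining the Ser19 and Thr18/Ser19 forms alongside E-cadherin. Expect both to fall and borders to fragment. Then ablate both layers, since staining doesn't measure force.
2. Force may shift from junctions to matrix. Ablate junctions in the sheets on gels, where slower recoil despite higher traction would support that.
3. Altered differentiation or adhesion may increase drag, which also slows recoil. Compare initial velocity and relaxation time, and stain keratin 10 and desmoglein 1.

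Start with the basal comparison. If both layers relax, try 2 and 6 hours for an earlier contraction.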